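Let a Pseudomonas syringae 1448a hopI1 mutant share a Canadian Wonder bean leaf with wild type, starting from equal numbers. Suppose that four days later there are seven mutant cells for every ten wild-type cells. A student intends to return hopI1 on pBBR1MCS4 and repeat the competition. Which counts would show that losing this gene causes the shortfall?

In these leaves, plasmid rescue emerges later than the defect, being undetectable at day 4 and largely or wholly present by day 14. Each competitive index is the harvested mutant-to-wild-type ratio divided by the inoculated ratio, so it reflects only what has happened so far. Working and broken constructs therefore look alike at day 4, and separating them requires a late harvest. Because the defect can also fade unaided, the reference must be an empty-vector mutant competed in parallel. Hence the student should use the native promoter, count at day 14, and accept rescue when the complemented index significantly exceeds that reference.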